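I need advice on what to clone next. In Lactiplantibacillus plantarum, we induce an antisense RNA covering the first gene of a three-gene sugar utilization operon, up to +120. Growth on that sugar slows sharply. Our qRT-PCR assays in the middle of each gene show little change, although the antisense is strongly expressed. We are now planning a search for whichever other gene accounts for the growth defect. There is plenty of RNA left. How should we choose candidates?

Keep your intended target at the top of the list, because these data have not excluded it. Antisense can remove the signal where it binds while leaving the rest of an operon's RNA nearly untouched. All three assays could have missed that. This pattern has limited support and is not seen by every lab, so test it with your stored RNA.

1. Place a forward primer near +25 and a reverse near +200. With one inside the targeted region and one beyond it, you measure continuity there without amplifying the antisense construct.
2. Run this pair beside your existing assays on random-primed cDNA from DNase-treated RNA.
3. Calculate 2^(−ΔΔCt) for each, where ΔΔCt is induced minus uninduced reference-normalized Ct.
4. Verify that pure plasmid is negative, inducer has no effect in empty-vector cells, and equally mixed induced and uninduced RNA gives the linear average.

If only the new product falls, pursue the first gene by complementing with an antisense-resistant copy. If none falls, check that gene's protein or activity before searching elsewhere.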